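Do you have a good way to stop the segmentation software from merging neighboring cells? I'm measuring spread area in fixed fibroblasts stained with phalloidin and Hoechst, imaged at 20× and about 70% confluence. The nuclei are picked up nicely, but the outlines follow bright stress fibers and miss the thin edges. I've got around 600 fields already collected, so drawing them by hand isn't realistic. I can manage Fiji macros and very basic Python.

I'd switch to Cellpose, giving it both phalloidin and Hoechst. It recognizes whole cell shapes, so stress fibers distract it much less than they do a threshold, and it needs very little Python.

- Pick about ten fields covering all your conditions. Correct uneven illumination and apply a gamma of about 0.5 to copies of the actin images to lift the thin edges, using the same settings throughout.
- In the Cellpose 3 interface, choose cyto3 with actin as the main channel and Hoechst as the second. Set the diameter to a typical cell's width in pixels, since the default of 30 is usually too small for fibroblasts.
- If outlines sit inside the true edge, lower the cell probability threshold from 0 to -1 or -2. If irregular cells go missing, raise the flow threshold from 0.4 to about 0.6.
- If errors persist, correct five to ten fields in the interface and train a custom model, which often helps more than further tuning.
- Run the folder from the command line, ideally on a GPU, and save the label masks. A Fiji macro using MorphoLibJ can measure them, but check the pixel size, as masks may lose their calibration.

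If Cellpose is awkward to install or keeps merging cells, use CellProfiler to take advantage of your good nuclei. Run IdentifyPrimaryObjects on Hoechst, then IdentifySecondaryObjects with Propagation on lightly smoothed, log-transformed actin. Use three-class Otsu with the middle class as foreground to retain dim lamellae. This gives one cell per nucleus, though shared borders will be approximate.

Either way, exclude cells touching the image border, flag masks without exactly one nucleus, and compare about 50 cells across conditions with hand tracings. Where you can't see the boundaries yourself, total actin-covered area divided by nuclear count gives a useful mean per field. Record cell density too, because at 70% confluence crowding itself limits spreading.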